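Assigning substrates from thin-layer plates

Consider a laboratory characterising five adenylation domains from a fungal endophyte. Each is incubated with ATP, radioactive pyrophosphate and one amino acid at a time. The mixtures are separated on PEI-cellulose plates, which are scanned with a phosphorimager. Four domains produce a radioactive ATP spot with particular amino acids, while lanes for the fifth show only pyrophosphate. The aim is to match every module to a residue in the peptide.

A radioactive ATP spot arises when labelled pyrophosphate attacks the aminoacyl adenylate and reverses its formation. Whether the label is imaged or counted, a domain that barely catalyses this reversal can appear inactive while activating its substrate well. The prevalence of such domains is not established, and a blank lane cannot distinguish them from damaged protein.

The next experiment is therefore hydroxylamine trapping across the entire panel, since forward activation alone yields a hydroxamate. Enzyme (10 µM) is held for 16 hours at 30 °C and pH 8 with amino acid (5 mM), ATP (10 mM), MgCl₂ (15 mM), hydroxylamine (150 mM) and Tris (75 mM). One volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl develops the colour. Cleared samples are read at 540 nm against matching enzyme-free blanks, and the strongest response clearly exceeding the no-amino-acid control is provisionally assigned.

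Confirmation comes from the intact mass of a holo carrier construct, which rises by n × (amino acid mass − 18.01 Da). Because excess substrate sometimes makes the residue count n exceed one, amino acid and ATP are restricted to roughly two equivalents.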